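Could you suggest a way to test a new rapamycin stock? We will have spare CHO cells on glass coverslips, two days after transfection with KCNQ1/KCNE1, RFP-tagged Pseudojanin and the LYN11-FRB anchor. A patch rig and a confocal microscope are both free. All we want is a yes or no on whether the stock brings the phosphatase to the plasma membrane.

Any before-and-after test here starts with the enzyme already in the cell, and an enzyme awaiting recruitment can still consume its substrate. Pseudojanin plus anchor can thereby remove most KCNQ1/KCNE1 current in advance. Experience differs between labs, so anyone measuring PIP2 dependence should check starting current density against a dead-enzyme control.

For that to spoil your answer, though, your readout would have to depend on the lipid. You are asking where a protein goes. Rapamycin bridges two protein domains, and the anchor is held in the membrane by fatty acid chains, so recruitment can occur even if PIP2 is already low.

Use ordinary confocal imaging, with each cell as its own reference. Take an RFP image, add your usual dose, and follow for a few minutes. A brighter rim with a dimmer cytosol means that the stock works.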